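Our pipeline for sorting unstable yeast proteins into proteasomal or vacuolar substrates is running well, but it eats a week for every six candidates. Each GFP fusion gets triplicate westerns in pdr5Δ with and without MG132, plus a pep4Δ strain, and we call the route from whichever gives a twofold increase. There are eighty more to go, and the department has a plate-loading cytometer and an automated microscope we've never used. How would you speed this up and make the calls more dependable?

I'd screen all eighty by cytometry, image them for vacuolar delivery, and reserve westerns for dim or ambiguous candidates.

- Pilot a dozen already classified fusions, including both routes.
- Grow triplicate log-phase cultures in 96-well plates, collect 10,000 cells each, and subtract untagged backgrounds.
- Compare 50 µM MG132 with DMSO in pdr5Δ, adding 100 µg/mL cycloheximide after 30 minutes and reading at 0, 1 and 2 hours.
- Image matched PEP4 and pep4Δ cells with FM4-64 and without cycloheximide, which suppresses autophagy. Cytometry alone can miss vacuolar substrates because cleaved GFP persists.
- Recheck earlier vacuolar calls by imaging and for free GFP on existing blots. Deleting PEP4 may raise levels indirectly, possibly through nutrient signaling, so purely cytoplasmic rescue leaves the route unresolved.

Replace the twofold cutoff with slowed decay for proteasomal calls and luminal accumulation for vacuolar ones, allowing "both" and "unresolved". Once the strains exist, expect roughly three weeks.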